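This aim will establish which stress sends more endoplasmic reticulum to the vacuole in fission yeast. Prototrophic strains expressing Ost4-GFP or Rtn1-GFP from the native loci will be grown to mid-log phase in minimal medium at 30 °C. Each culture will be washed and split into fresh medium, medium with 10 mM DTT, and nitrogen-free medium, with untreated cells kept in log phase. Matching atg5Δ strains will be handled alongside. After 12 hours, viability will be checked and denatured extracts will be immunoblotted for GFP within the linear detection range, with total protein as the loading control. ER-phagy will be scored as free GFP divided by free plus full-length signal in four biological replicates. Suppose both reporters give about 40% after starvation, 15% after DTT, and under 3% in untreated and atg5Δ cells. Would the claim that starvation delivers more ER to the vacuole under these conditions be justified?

The low signal in atg5Δ cells tells me that the free GFP depends on autophagy, and denaturing extraction leaves little opportunity for cleavage after lysis. Agreement between two different ER proteins makes a peculiarity of one fusion unlikely. With linear detection and four replicates, I trust the gap between 40% and 15%, provided viability is similar.

But free GFP appears only after two steps, delivery and proteolysis. A fusion that sits intact inside the vacuole is scored as though it never left the ER. Are the vacuoles equally good at digestion in these two media? Standard fission yeast minimal medium supplies nitrogen as roughly 90 mM ammonium chloride, which the DTT culture keeps and the starved culture loses. Ammonium also yields ammonia, a weak base that can raise vacuolar pH. The acidic medium limits that effect, but I cannot assume it vanishes. Nitrogen starvation also increases vacuolar protease expression, while DTT disrupts disulfide formation in the ER, through which new vacuolar proteases must pass. All three effects could favor cleavage in starved cells.

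That could account for the whole result. If both stresses delivered 40% of the reporter, but DTT-treated vacuoles cleaved only three eighths of what arrived, I would see exactly these numbers. Both reporters would agree because they enter the same vacuoles, and atg5Δ cells would stay blank because they deliver almost nothing. Twelve hours may be enough for cleavage to catch up, but a single endpoint cannot show that it did.

The two explanations differ in where the uncleaved protein lies. I would therefore add one measurement, imaging the fraction of reporter inside marked vacuoles under both stresses, using an mCherry version because acidity dims GFP. A vacuolar share after DTT approaching that after starvation would undermine the ranking, while a much smaller share would support it.

I think starvation may well deliver more, but the blot alone does not justify saying so. Until I had those images, I would claim only that starvation produces more autophagy-dependent reporter cleavage.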